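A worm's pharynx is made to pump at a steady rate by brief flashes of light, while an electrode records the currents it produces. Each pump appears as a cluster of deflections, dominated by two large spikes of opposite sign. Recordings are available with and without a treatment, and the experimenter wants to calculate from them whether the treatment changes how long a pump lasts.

The electrode registers a spike whenever muscle voltage changes quickly. Depolarization starts contraction and gives E. Corpus repolarization gives the opposite spike, R. The terminal bulb repolarizes later, giving a small spike, r, with R's sign. Full duration is therefore:

D = t(r) − t(E) = [t(R) − t(E)] + [t(r) − t(R)].

Standard scoring keeps only the first bracket. If treatment delays r alone by d, then D grows by d while the reported duration stays fixed, however many pumps are averaged. This is how E-to-R can miss the lengthening of paced wild-type pumps by nemadipine-A, an L-type antagonist, although selective action on the bulb remains unproven.

The procedure follows. Since r is small, mark it manually and blind. Since d is unknown, search until the next pump. Since substituting R forces the second bracket to zero, leave unclear spikes missing and report each group's scorable fraction. Pace at 1 Hz, because rapid pacing can compress differences, and compare animals with two-sided tests.

Findings elsewhere are mixed, so check D against filmed grinder travel from onset to maximal displacement.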